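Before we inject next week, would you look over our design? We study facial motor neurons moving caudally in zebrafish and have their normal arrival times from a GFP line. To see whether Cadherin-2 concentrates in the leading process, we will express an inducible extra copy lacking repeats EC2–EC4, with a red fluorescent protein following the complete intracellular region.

Make one more deletion: cut after the few charged residues following the transmembrane segment and attach the fluorophore there. Your present design cannot adhere properly but retains its catenin-binding tail, much like dominant negatives that leave healthy-looking neurons stranded.

Keep the EC2–EC4 deletion, along with the signal peptide, prodomain, EC1 and EC5. Even tailless, this protein associates with intact cadherin.

It has had little testing, and only in granule cells, so confirm that bright motor neurons arrive on schedule. Check overlap and co-precipitation with separately tagged full-length Cadherin-2 as well.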